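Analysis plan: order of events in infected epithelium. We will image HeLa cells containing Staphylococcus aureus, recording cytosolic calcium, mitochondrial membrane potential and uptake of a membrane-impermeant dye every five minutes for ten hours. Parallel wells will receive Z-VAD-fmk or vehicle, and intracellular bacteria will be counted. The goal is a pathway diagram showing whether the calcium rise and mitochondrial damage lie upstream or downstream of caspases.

The diagram depends on first establishing that caspases belong in it. Placing every event that Z-VAD-fmk blocks below a caspase would be unsafe, because the drug also inhibits purified staphopain A, a bacterial protease that hastens HeLa cell death. Whether it reaches that enzyme inside cells is unknown, but if it does, the supposed caspase step could be a bacterial one.

1. We will first try infecting caspase-deficient cells and their parental line without the drug, after confirming loss of the targeted proteins and comparable invasion. Reduced death would show a need for those caspases. A caspase activity reporter would show only that they are active.

2. For each infected cell, we will record when calcium rises, mitochondrial potential falls and dye enters, using thresholds fixed from uninfected controls. Mitochondrial onset time minus calcium onset time gives the lag, with positive values meaning that calcium comes first. This establishes timing alone.

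3. We will compare the cumulative frequency of each event between lines throughout the recording. A final reading can miss a delay. In HeLa cells, for example, killing by bacteria without staphopain A catches up by ten hours.

4. We will make the same comparison between drug and vehicle, calling any reduced or delayed event "Z-VAD-fmk-sensitive".

5. Equal bacterial counts will not change that wording. In one strain at least, lacking staphopain A removes most HeLa lysis at six hours with no detectable change in invasion or intracellular numbers.

6. We will place an event downstream of the tested caspases only if their absence reduces or delays it. An unaffected event may be upstream or on a parallel branch.

The diagram will include a caspase step leading to death only if the drug-free evidence supports one. Otherwise, we will present a timeline of calcium, mitochondrial damage and lysis, with the drug-sensitive events marked.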